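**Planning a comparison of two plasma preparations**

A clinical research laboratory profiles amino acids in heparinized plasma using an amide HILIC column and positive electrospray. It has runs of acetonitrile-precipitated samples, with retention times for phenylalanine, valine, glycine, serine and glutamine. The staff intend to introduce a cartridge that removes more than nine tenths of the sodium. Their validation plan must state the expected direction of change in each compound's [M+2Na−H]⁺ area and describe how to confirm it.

Predicting a decrease for every compound overlooks sodium's second effect. Its broad band suppresses ionization, almost completely at the apex. Approximately,

Adduct area ∝ recovery × ionization efficiency × adduct fraction.

After desalting, efficiency can rebound enough to outweigh a smaller adduct fraction, since the residual sodium still forms adducts.

Begin by locating the band with the sodium formate cluster at m/z 226.95. Predict increases for glycine, serine and glutamine if they elute after it. Predict a decrease for early, less polar phenylalanine, and possibly no change for valine. These expectations rest on limited evidence that does not separate polarity from retention, so confirm them as follows.

1. Add 300 µL of cold acetonitrile to 100 µL of plasma.
2. Load the supernatant onto a conditioned 30 mg mixed-mode strong cation exchanger and save the flow-through.
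3. Elute with 500 µL of methanol, followed by 500 µL of 1:1 methanol and water, each containing 0.0125% ammonium hydroxide. Avoid concentrated ammonium buffer, which releases sodium.
4. Pool the three fractions, dry them and redissolve in 100 µL of 90% acetonitrile.
5. Run matched precipitated-only extracts alongside, comparing absolute areas separately for adducts and protonated ions.
6. Infuse labelled analytes after the column during injections of both preparations and solvent. Plot 100 × (extract signal / blank signal) − 100 against time for each ion. Negative values indicate suppression, and the difference between preparations at each retention time shows which effect prevails.
7. Spike eight concentrations and require at least five to fall within ±15% of nominal, because adduct responses can saturate.

Include an extraction blank, as cartridge plasticizers may suppress early peaks. If the panel later expands, remember that the sorbent can retain nearly all choline and thiamine, and some arginine.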